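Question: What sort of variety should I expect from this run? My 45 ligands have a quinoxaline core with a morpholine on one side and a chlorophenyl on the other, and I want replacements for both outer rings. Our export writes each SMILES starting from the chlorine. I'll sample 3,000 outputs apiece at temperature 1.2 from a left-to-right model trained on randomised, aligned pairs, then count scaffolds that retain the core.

Best answer: All your inputs open with something you want changed. Models trained to turn one sequence into another with the same lead-in seem reluctant to touch that lead-in, probably because training seldom required it.

I'd therefore expect plenty of surviving chlorophenyls, with the edits falling on the morpholine and the quinoxaline. You'd lose outputs to core changes, and might wrongly decide that the model knows few chlorophenyl replacements.

Move the quinoxaline to the front, so that both outer rings come later. Simply rooting on one of its nitrogens won't guarantee that. Write many shuffled, non-canonical strings, check their atom output order, and keep one per ligand that starts in the core and gets through it soonest. Try a few against your export at 3,000 samples each: the core-first strings should retain more quinoxalines and give more scaffolds around them.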